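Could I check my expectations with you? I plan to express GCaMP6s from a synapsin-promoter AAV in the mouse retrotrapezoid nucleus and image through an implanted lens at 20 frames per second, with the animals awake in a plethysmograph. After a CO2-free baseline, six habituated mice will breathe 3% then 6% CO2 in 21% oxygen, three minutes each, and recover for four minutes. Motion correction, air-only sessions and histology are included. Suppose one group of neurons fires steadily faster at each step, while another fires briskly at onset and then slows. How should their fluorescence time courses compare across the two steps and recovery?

The signal begins as calcium entering with each spike. Most binds native buffers or is pumped away, leaving a fraction for GCaMP6s. Faster clearance under CO2 could mimic adaptation, but it would have to roughly double to cancel doubled firing. Mild acidosis is unlikely to do that and generally slows calcium removal.

Bound indicator releases calcium over a second or two. Individual spikes therefore merge, while changes over tens of seconds survive, with some compression at high rates.

Protonation then darkens some indicator. At 6% CO2, intracellular pH probably falls by roughly 0.1 unit or less, dimming fluorescence by perhaps several to ten percent. That matters for interpreting small dips, but should not erase brisk responses. Finally, the light becomes ΔF/F, where a rolling baseline would discard sustained elevations, so F0 should come from the initial air period.

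The groups should therefore be distinguishable. Steadily responding neurons should climb to a plateau at 3%, rise further at 6%, and return towards baseline as CO2 washes out. Adapting neurons should peak early and sag during continued exposure, peaking again at 6% only if that step provokes another burst, then settle near baseline in recovery. Gas exchange and firing will set the timing far more than the indicator will.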